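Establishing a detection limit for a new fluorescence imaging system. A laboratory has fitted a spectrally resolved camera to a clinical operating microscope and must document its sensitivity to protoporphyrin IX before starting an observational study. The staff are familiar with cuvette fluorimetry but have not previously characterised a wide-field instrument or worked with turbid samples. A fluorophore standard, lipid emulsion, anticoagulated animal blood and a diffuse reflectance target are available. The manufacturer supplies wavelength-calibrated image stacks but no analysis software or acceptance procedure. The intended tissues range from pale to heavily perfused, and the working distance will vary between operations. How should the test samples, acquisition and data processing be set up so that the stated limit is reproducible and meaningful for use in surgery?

Determine the limit in tissue-like phantoms, and report it across blood contents and working distances, since both strongly affect the signal.

1. Prepare twelve backgrounds combining 0.5, 1 and 2% lipid with 0.5, 2, 5 and 10% blood, at least 10 mm deep in black wells.
2. Dissolve PpIX in DMSO, check the stock by absorbance, and prepare blanks and seven levels from 0.003 to 3 µg/mL. Include about 0.1% Tween 20 to limit aggregation. Use fresh and protect from light.
3. Warm up the lamp, fix zoom, gain and a surgically practical exposure, and record irradiance. Image at the shortest, typical and longest distances.
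4. Collect matching darks and white-light images of the target and phantoms. Image the target under blue light too, to reveal excitation leakage.
5. Correct for darks, spectral response and field uniformity. Fit 600 to 720 nm with PpIX, its photoproduct and a straight background, allowing negative PpIX so that blank scatter is preserved. Let the slope take either sign, because leakage from a filtered lamp can outweigh autofluorescence and make the background rise. Add curvature or the measured leakage spectrum only if blank residuals show structure. Use reflectance to correct for attenuation, with caution below about 1% blood.
6. Calculate the limit as 3.3 times the standard deviation of at least ten independent blanks, divided by the calibration slope. Confirm about 95% detection at that concentration over three days.

Quote typical and worst-case limits with the exposure and region size. Tissue autofluorescence will probably raise them, so check against PpIX-free tissue, and track drift with a solid fluorescent standard. In surgical maps, judge detection by each pixel's fit uncertainty, since no single cutoff suits both pale and bloody tissue.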